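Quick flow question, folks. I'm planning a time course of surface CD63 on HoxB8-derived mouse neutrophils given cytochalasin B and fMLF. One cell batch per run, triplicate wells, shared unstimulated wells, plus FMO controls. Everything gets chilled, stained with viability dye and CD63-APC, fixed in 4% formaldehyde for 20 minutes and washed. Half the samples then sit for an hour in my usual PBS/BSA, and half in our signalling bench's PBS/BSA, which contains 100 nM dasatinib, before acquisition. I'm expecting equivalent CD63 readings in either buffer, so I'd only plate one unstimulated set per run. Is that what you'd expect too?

Dasatinib at 100 nM inhibits Src-family kinases, which contribute to neutrophil degranulation, so it could matter if it reached living cells before or during the fMLF response. Here it arrives after stimulation, chilling, staining, twenty minutes in 4% formaldehyde and a wash. By then the granules have either fused or not, and the antibody is bound and crosslinked in place. There is no working signalling or membrane traffic left for a kinase inhibitor to change.

Could some residual activity survive? That is a thorough fixation for cells in suspension. Even if more CD63 somehow became accessible during the hour, the free antibody has been washed away, so it would not acquire label. The viability stain likewise records the state of the cells before they met either buffer.

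That leaves a direct effect on the measurement. Dasatinib absorbs in the ultraviolet, far from the red excitation and emission of APC, and 100 nM is much too dilute to make appreciable quenching plausible. If it came from a typical DMSO stock, the solvent would be around a tenth of a percent or less, which should not disturb APC or fixed cells. Both buffers are otherwise PBS/BSA, and both halves wait the same hour, so any modest drift in fluorescence or scatter after fixation should be shared.

The unstimulated wells need to represent the starting CD63 level of the cells being compared. Each run uses one batch, and the two halves are treated alike until after the signal is fixed, so they have the same biological baseline. A second unstimulated set would just measure that baseline again. The triplicates already show well-to-well variation, and the FMO controls serve for gating in either buffer.

Yes, I would expect equivalent CD63 readings too. Go ahead with one shared unstimulated set per run.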